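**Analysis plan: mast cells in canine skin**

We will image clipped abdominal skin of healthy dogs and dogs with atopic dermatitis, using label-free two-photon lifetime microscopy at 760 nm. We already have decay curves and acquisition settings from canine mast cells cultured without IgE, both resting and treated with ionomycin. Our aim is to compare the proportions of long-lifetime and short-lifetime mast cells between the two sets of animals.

Mast cell brightness varies with lifetime, and the direction can flip between dish and tissue. Long-lifetime cells are the brighter group in unsensitized cultures, yet in living human dermis they are about 2.5 to 2.7 times dimmer. Our culture settings could therefore lose them selectively. That ratio comes from one instrument and cannot be assumed for dogs, so it serves only as a provisional allowance.

A pilot will measure both groups at matched depths, including faint granular cells in collagen gaps. With power held at one safe value and binning unchanged, we will set:

Exposure = pilot time × photons required for fitting / pilot photons in the dimmer group.

We will schedule enough time for nearly triple the exposure that bright cells need. The dimmer group will also determine the detection threshold.

In both healthy and atopic dogs, selected fields will be rescanned for longer with a lower threshold. If the long-lifetime share increases, we will revise the settings before comparing animals. Lifetime groups will not be presented as proven activation states.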